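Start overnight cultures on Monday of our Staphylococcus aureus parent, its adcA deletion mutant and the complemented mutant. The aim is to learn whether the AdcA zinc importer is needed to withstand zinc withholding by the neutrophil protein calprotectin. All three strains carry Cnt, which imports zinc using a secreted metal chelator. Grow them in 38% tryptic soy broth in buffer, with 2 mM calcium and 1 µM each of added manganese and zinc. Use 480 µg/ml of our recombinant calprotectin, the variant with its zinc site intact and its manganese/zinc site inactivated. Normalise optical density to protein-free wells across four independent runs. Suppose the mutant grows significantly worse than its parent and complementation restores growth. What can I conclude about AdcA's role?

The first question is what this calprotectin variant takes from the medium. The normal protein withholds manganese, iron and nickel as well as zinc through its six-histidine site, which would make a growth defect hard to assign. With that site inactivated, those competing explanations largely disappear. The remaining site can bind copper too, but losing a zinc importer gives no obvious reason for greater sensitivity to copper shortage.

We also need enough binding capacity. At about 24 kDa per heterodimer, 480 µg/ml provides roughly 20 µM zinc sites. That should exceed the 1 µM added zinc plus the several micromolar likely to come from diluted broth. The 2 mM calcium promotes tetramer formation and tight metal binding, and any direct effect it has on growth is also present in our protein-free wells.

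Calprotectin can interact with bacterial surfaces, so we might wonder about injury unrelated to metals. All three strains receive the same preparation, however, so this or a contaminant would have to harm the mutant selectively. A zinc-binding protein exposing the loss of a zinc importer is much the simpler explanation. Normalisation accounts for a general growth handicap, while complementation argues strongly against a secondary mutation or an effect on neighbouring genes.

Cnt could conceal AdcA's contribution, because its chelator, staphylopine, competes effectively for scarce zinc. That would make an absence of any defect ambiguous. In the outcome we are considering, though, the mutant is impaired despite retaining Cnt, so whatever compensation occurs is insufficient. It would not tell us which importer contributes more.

Would Cnt also fall short against the protein that neutrophils make? Our variant leaves manganese and iron available where native calprotectin would remove them, and staphylopine binds several metals besides zinc. Those metals might hinder the mutant's remaining route to zinc, creating a dependence on AdcA. On the other hand, native protein binds twice as much zinc, which might widen the defect.

The design cannot tell us which effect wins, and what we know of the answer comes only from experimental results. An adcA mutant can lag with the zinc-only variant yet keep pace with its parent under wild-type calprotectin. Interference by the freed metals is the suspected cause, though the evidence is thin and the responsible metal unidentified.

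We could confidently conclude only that AdcA supports growth against this variant in this medium. Let's start Monday's cultures and include wild-type calprotectin at 480 µg/ml for all three strains before claiming anything broader. I think there is a good chance that the defect will disappear in those wells.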